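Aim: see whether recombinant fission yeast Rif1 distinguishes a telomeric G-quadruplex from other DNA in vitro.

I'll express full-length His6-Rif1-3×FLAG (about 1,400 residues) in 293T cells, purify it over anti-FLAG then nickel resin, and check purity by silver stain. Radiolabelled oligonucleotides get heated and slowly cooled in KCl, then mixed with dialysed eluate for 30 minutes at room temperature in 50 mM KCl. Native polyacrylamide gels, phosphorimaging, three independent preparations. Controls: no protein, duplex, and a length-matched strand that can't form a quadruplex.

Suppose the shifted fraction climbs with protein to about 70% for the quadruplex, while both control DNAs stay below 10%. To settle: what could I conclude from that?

A shift that rises with protein indicates binding, and 70% against less than 10% is a large difference if it holds across three preparations. The duplex argues against general stickiness for DNA, and the non-folding strand argues against a simple preference for single strands of that length.

Could the tags at both ends make Rif1 behave unnaturally? They add only about 30 residues to 1,400, and if they disturbed folding, the likely result would be lost binding, which would matter mainly for a negative result. To mislead me here, they would have to create quadruplex selectivity. That is implausible, since 3×FLAG is acidic, His6 is largely uncharged near neutral pH, and the same tagged protein barely shifts either control. The tags don't change the reading.

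I could conclude that my purified recombinant Rif1 distinguishes the telomeric G-quadruplex in vitro, binding it in a dose-dependent way and strongly preferring it to both the duplex and the unfolded single strand in 50 mM KCl.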